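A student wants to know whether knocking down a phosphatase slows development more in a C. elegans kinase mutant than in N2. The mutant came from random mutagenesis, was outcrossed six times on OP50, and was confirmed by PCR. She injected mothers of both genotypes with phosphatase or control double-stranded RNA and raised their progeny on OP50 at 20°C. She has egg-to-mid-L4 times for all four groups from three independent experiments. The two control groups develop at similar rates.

The right comparison follows from what contributes to each measured time.

1. Let B be the mean time for control N2 on the assay food, and let K be the delay caused by knockdown. The N2 groups then have means B and B + K.
2. Let M be the effect of the kinase allele and H the effect of any remaining background mutations on that food. The mutant control has mean B + M + H.
3. Let I be the extra effect of knockdown in the mutant strain. Its treated group has mean B + M + H + K + I.
4. Consider whether H could have changed since the strain was checked. This can happen when worms outcrossed on OP50 move to HT115 for feeding RNAi. The background copper-importer mutation in RB2355 has little effect on the first food and causes severe delay on the second, even without RNAi. Such a switch calls for comparing outcrossed lines with an independent allele on pure HT115, starting from bleached eggs because 1% OP50 can mask the defect.
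5. Here the RNA was injected, and the animals ate OP50 throughout. There was no diet change to expose anything, and the controls already show that M + H is small on the assay food. Testing on HT115 would add nothing to this comparison, so the usual analysis applies.
6. Subtract control from knockdown within each genotype. This gives K for N2 and K + I for the mutant. Therefore, I = (mutant knockdown − mutant control) − (N2 knockdown − N2 control).
7. Calculate I separately for each experiment. With s as the standard deviation of the three estimates, the 95% confidence interval is their mean ± 4.30 × s/√3.

She should go ahead with the data she has. An interval wholly above zero supports the conclusion that knockdown adds more hours of delay in the mutant strain than in N2.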